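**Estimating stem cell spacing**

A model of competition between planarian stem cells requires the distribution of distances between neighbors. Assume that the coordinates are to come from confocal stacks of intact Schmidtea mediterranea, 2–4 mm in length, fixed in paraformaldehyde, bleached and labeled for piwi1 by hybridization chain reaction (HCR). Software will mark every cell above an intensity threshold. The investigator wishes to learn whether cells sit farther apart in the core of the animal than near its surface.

The conventional preparation digests with proteinase K and washes off probes at 37°C, and in these animals both choices cost signal. Every cell that falls below threshold lengthens the apparent distances between those that remain. A dim core can thus masquerade as a sparsely populated one.

The remedy belongs at the bench. Replace digestion with a 30-minute, 37°C treatment in DEEP-Clear S1, a depigmentation reagent that makes deep piwi1 labeling in small, bleached S. mediterranea considerably brighter and more homogeneous. Following two hours of hybridization at 37°C with 10 nM probes, perform four washes of 30 minutes near 23°C. The cooler washes, for reasons not yet established, yield about triple the fluorescence. Amplify overnight with 60 nM of each hairpin, wash and post-fix.

Mounting can undo all of this, since Scale S4 eliminates the HCR signal in such specimens. Glycerol at 80% and Fluoromount-G preserve it, while ProLong Glass trades a little brightness for a hard set during lengthy scans. Inspect single optical sections through the core, and calculate spacing from stacks prepared this way.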